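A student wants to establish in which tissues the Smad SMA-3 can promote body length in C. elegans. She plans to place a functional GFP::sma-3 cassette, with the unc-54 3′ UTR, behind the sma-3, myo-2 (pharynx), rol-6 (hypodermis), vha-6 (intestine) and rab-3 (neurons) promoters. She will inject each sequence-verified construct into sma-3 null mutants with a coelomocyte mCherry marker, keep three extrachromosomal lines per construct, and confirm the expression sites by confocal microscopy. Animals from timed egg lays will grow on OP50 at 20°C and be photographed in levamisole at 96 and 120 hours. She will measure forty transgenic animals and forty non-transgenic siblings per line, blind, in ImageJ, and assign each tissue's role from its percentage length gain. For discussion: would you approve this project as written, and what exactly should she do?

The length we measure at 120 hours sums larval and adult growth, so we need to know when each tissue actually contains SMA-3. We start with the array, which can be lost at cell division. A worm with red coelomocytes may lack it in some target cells, and an unmarked sibling may retain it. That tends to shrink the difference, but it is unlikely to erase rescue across three lines, especially in the syncytial hypodermis.

Next comes the transcript. The unc-54 3′ UTR can encourage stray posterior intestinal expression, but she is checking sites by confocal microscopy, and the vha-6 construct tests what intestinal expression can do. The protein is functional and intracellular, so it should stay in the cells that make it. Levamisole shortens worms, but siblings receive the same treatment.

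Timing is harder to dismiss. The rol-6 promoter belongs to a cuticle collagen gene, which fires in pulses around the larval moults and falls largely silent in adults. At 20°C, her measurements come roughly one and a half to three days after the last moult. During that interval, this pathway normally continues to promote growth, while her hypodermal SMA-3 would be turning over with little replacement. The other promoters remain active. Some protein may persist, and length gained by larvae should remain, so she will probably see some rescue. However, a partial gain could suggest that the hypodermis is insufficient and other tissues supply the remainder, when its supply of SMA-3 simply ran out. Confirming where GFP appears would not reveal when it disappears.

I would approve the project with one change. She should add a hypodermal construct whose promoter stays active in larvae and adults, such as semo-1, confirming its GFP at both measurement ages, and use that to judge the hypodermis. I am fairly confident that rol-6 alone risks understating this tissue's contribution, though less sure by how much, because that depends on the fusion protein's lifetime.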